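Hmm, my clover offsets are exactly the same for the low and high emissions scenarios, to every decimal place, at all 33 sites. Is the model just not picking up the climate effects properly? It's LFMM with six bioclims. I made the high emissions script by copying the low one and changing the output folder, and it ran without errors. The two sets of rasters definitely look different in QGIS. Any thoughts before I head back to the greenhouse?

Your copied script is most likely still reading the low emissions rasters, since you only changed the output folder. Even a poor LFMM fit would give slightly different offsets from different climates, so an exact match points to identical inputs.

Point the future climate input at the high emissions files, and check for any saved table or RDS file of extracted values that also needs changing. Restart R without restoring the workspace, then print the six bioclims at a few sites for both scenarios. Once those differ, rerun the offsets. The LFMM fit can stay, because it only uses present climate.

If the path was already right and the values differ, check that the offset call gets the new table (pred.env in LEA's genetic.offset), and that your comparison isn't reading the same results file twice.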